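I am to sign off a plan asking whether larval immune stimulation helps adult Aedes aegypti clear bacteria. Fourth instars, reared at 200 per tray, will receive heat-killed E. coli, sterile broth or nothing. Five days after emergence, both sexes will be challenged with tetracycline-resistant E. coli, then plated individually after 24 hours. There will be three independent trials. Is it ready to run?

The replication looks fine, but my only stimulus is digestible, and its effect has to outlast pupation. A response that needs its trigger present will fade once the trigger has been cleared. If these larvae dispose of the dead cells, all three groups could look alike, and I would write off an effect that a longer exposure might reveal.

That is a real risk in Anopheles gambiae. Heat-killed E. coli injected into larvae does essentially nothing for adults, yet live cells or undegradable beads cut adult loads by about 60–80%, probably because they last through metamorphosis. For Aedes I can only suspect the same, so the design needs to test it.

I'll send the plan back with live, tetracycline-sensitive E. coli as the main treatment, piloting the Anopheles dose of about 34,000 colony-forming units in 69 nL. I'll keep the existing groups, add 1 µm microspheres, and count challenge bacteria on tetracycline. Unchallenged adults on plain agar will measure carryover. If durability matters here, the live and bead groups should outperform the killed one.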